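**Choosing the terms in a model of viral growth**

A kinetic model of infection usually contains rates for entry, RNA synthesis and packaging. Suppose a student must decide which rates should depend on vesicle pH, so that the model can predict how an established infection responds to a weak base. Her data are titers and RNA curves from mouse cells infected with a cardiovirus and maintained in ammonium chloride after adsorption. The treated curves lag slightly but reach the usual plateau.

Making only entry depend on pH may fit these curves, but it builds in the prediction that later treatment does nothing. The data cannot support that prediction. A base that permits full yield when supplied from the beginning may severely reduce infectivity, RNA and capsid formation when introduced during rapid growth. The generality of this behavior is unknown, so each system needs its own test.

Before removing any term, the student should locate the exponential phase in a synchronized infection. She should then begin treatment in separate cultures after adsorption and at close intervals from before that phase to the plateau, with matched medium changes and a single harvest. The model must reproduce log10(treated/control) for titer and RNA at every starting time.

If later dosing inhibits more, the model needs a sensitive stage and a dependence on exposure history. Assigning that sensitivity to acidity requires vesicle pH measurements and an unrelated inhibitor, such as bafilomycin. The later rates may be treated as independent of pH only when all additions are ineffective despite measured neutralization.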